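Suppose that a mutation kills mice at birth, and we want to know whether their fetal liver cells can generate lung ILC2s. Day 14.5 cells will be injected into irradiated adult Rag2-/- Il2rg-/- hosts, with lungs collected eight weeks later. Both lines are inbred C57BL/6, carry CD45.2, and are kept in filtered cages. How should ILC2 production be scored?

Rejection is the obvious worry, but the hosts are strain-matched and lack T, B and NK cells.

The harder problem is that product and recipient carry no distinguishing mark. Any count is then the sum of what was made and what was there beforehand, and the smaller the true yield, the more the second term matters. If the fetal cells make no ILC2s, a few similar host cells could suggest that the gene is dispensable.

Such cells can occur. Lungs of this strain may hold Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. Laboratories disagree on their presence, and the evidence comes from unirradiated animals, so their contribution after fetal liver transfer must be checked locally.

Prepare untransplanted hosts and recipients of wild-type fetal liver, irradiated identically, and verify engraftment through B or T cells. Gate Lineage- CD127+ Gata3-high RORγt- cells, then require ST2 and CD25. Provided that this gate is essentially empty without a graft and populated with a wild-type one, score mutant counts clearly above background as ILC2 production.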